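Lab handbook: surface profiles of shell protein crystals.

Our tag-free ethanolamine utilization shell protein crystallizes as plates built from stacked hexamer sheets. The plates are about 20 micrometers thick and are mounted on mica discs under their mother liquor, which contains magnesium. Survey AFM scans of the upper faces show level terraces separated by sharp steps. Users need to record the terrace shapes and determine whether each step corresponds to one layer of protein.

1. Keep the existing protein and mounting. A single sheet adhering directly to mica can be flattened, which is why shape measurements on monolayers call for a flexible cationic tag as a tether. These terraces lie thousands of layers above the mica and take their shape from crystal packing, so a tag would serve no purpose.

2. Image in mother liquor, magnesium included, because changing the solution could dissolve the surface.

3. Let the instrument settle and use the lowest stable force, since drift distorts profiles and the tip can strip soft layers.

4. Fit a plane to one terrace and subtract it from the whole image. Fitting across several terraces would bias the step heights.

5. Draw profiles perpendicular to the edges and divide each height difference by the crystallographic layer spacing. A ratio near one indicates a single layer.

6. Measure each scan separately, because edges move as crystals grow or dissolve. Report the terrace shapes as observed, as properties of this crystal form.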